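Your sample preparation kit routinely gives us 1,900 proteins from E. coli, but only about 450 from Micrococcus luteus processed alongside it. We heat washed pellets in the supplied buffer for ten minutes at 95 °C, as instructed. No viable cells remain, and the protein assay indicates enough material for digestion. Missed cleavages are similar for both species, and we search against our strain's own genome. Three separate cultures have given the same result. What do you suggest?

The most likely cause is incomplete lysis, so I suggest adding bead beating. M. luteus has a much thicker wall than E. coli, and heating can kill the cells without opening them. You then recover a reproducible subset of easily released proteins, which can still give an adequate assay reading. Your missed cleavages and matched database make digestion and searching unlikely explanations.

Resuspend the washed pellet in the supplied buffer and add 0.1 mm zirconia or glass beads to about a third of the liquid volume. Beat for five 45-second cycles at around 6 m/s, cooling between cycles. Heat as before, spin out the beads and debris, and continue with the usual protein input. A brief spin between cycles helps if foam builds up.

If you have no bead beater, M. luteus is very sensitive to lysozyme. Use 0.1 to 0.2 mg/mL in a small volume of 50 mM Tris, pH 8, for 30 minutes at 37 °C before adding the kit buffer, which could inactivate it. Sonicate briefly if the lysate turns viscous, and include lysozyme in your contaminant database.

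To confirm the cause, split one culture and compare heating alone with disruption plus heating, in triplicate. Look for fewer intact cells under phase contrast, and run equal proportions of each extract on a gel. A higher yield and many more bands are encouraging, but take both preparations to the mass spectrometer regardless, since similar yields can hide very different coverage. Inject equal peptide loads, turn off matching between runs, and let the peptide identifications decide. With good lysis I would expect well over 1,000 proteins. M. luteus has only about half as many genes as E. coli, so it may not reach 1,900.

If the cells are broken but counts stay low, measure the final peptides and compare total ion currents between species. A weak signal suggests an overestimated input or cleanup losses, so check the assay against a buffer blank and match the peptide loads. A strong signal dominated by a few peaks suggests medium carryover or a few very abundant proteins, calling for extra washes or peptide fractionation, respectively.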